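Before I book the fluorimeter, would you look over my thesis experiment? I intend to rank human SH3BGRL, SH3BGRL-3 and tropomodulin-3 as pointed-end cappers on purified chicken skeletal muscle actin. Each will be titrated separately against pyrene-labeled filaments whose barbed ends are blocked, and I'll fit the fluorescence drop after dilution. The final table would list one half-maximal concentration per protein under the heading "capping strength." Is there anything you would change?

That table would make both SH3BGRL proteins look roughly 60-fold weaker than tropomodulin-3, although they outperform it against growth. On purified skeletal muscle actin, their half-maximal doses for pointed-end elongation are about 100 to 250 times below those for subunit loss. Tropomodulin-3's two values are similar.

Keep your dilution series and book time for elongation too. Combine 0.8 µM filamentous actin with 8 nM capping protein as seeds, incubate with test protein, and add 2 µM monomers (8% pyrene-labeled) in polymerization buffer. The initial fluorescence slope gives the growth rate. Begin with zero, 0.01, 0.1 and 1 times each SH3BGRL protein's dilution midpoint, with 0.2 µM tropomodulin-3 to confirm that the assay works. If a high dose accelerates assembly, check by microscopy, because both proteins start new filaments at micromolar levels.

Then titrate all three from low nanomolar upward, normalizing to reactions without test protein. It remains unclear which assay better tracks affinity, so present the values as inhibitory concentrations. Replace "capping strength" with two columns, one for elongation and one for depolymerization.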